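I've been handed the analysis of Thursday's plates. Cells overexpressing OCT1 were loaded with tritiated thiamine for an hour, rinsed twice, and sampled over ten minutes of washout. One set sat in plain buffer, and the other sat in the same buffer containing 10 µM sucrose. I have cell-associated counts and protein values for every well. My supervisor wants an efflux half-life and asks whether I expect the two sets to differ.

Could the additive matter? It could if it were another OCT1 substrate. Those can roughly double retention within two minutes, perhaps by blocking export from inside, even when they sit well below Km or fail to inhibit uptake.

But this is sucrose. OCT1 doesn't carry it, it essentially stays outside over this period, and 10 µM is osmotically trivial. I expect overlapping curves.

I'll subtract background, normalise to protein, and fit ln(fraction remaining) against time for each set. If the plots are straight, the half-life is 0.693/k, where −k is the slope.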